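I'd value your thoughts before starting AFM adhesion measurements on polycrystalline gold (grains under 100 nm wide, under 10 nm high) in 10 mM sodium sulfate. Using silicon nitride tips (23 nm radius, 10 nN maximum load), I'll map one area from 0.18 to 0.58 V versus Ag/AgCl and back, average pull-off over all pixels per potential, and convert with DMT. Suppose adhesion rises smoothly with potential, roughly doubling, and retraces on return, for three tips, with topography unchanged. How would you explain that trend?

One concern is that the tip can touch several grains in a trench, raising pull-off beyond the single-contact DMT value. With unchanged topography, however, each pixel carries an approximately fixed geometric factor, which rescales the average without creating a potential dependence. To generate a doubling, trenches covering, say, a fifth of the area would need to rise roughly sixfold on their own, reversibly. That is unlikely, and comparing grain-top pixels would check it. Tip wear is also a poor explanation, since it would not retrace for three tips.

The trend therefore most likely reflects reversible charging of the gold interface. Silicon nitride usually carries a mildly negative oxidised surface near neutral pH. This window probably starts near or above gold's potential of zero charge and stays below bulk oxidation, so raising the potential makes the gold more positive and strengthens attraction across a double layer about 1.8 nm thick. A rough change of a few mJ/m² would add several tenths of a nanonewton at this radius. Sulfate adsorption and water reorientation may also alter short-range bonding, and pull-off alone cannot apportion these contributions. The doubling can be read as a real potential effect, with the absolute DMT values treated as effective averages over a rough surface.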